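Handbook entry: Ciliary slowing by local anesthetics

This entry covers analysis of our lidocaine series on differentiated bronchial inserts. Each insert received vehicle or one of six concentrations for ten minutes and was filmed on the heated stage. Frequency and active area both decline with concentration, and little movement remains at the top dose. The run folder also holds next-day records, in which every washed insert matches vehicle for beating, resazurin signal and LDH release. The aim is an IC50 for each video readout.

Fit both curves by the standard procedure, using all six concentrations. An area check is inadequate when a dose destroys the epithelium, since dead cultures can return believable values for both area and frequency. The next-day records show that all of these inserts survived, so none needs excluding as cytotoxic.

1. Average active area across fields for each insert, including nearly motionless fields. Stillness in living tissue is the drug effect being measured.
2. Accept frequency where area is above the noise floor and beating is visible. Mark other fields as not quantifiable, because the software can assign a frequency to noise.
3. Average the accepted frequencies by insert, since the insert is the unit that received the treatment.
4. Normalize both readouts to vehicle from the same donor and run, because baseline ciliation and beat rate vary.
5. Fit an inhibitory logistic curve against log concentration and give each IC50 with its confidence interval. If a readout never falls by half within its measurable range, say so, because an extrapolated value is unreliable.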